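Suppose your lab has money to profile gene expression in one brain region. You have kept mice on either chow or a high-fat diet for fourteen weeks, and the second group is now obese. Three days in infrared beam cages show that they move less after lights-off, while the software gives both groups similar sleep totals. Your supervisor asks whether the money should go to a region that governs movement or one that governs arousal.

Most of us would first rescore the files with a few different inactivity cutoffs, see the same answer, and cross arousal off the list. That would be a mistake. By EEG, diet-induced obese mice sleep roughly an hour or two more each day, especially in the dark, and beam scoring can erase that excess. Whether you call 20, 30, 40 or 50 seconds of stillness sleep, you can miss it, so agreement among those cutoffs gives you no protection.

Why does this happen? Perhaps a wider body trips beams with smaller movements, though that idea is untested. Diet can also change sleep without a matching change in movement.

So hold off on choosing the tissue. Sum each mouse's counts by light phase and in two-hour bins, and call the result locomotor activity. Then record EEG and EMG in both diet groups, checking that the equipment does not disrupt weight gain, and compare their sleep by phase. Let that comparison inform your choice. Our knowledge here comes from male C57BL/6J mice, which is another reason to measure your own animals directly.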